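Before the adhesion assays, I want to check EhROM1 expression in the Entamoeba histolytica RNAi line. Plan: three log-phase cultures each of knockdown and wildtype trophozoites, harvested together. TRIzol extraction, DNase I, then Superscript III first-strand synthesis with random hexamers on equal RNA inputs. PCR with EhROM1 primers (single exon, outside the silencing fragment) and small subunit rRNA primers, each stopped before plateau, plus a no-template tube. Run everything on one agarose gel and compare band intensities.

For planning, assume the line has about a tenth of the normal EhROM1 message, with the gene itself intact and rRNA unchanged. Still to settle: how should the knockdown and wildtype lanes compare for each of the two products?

Because the EhROM1 primers lie within one exon and the gene is intact, any surviving genomic DNA would give the same product as cDNA in both lines. This would add a shared background and make the knockdown look less complete. The question is how much could survive. Background equal to 1% of the wildtype cDNA signal would move the ratio from 0.10 to about 0.11, and even 10% would move it only to about 0.18. Making the knockdown look merely twofold would require DNA contributing about 80% as much as the wildtype message. TRIzol removes most DNA and DNase I removes most of the remainder, so that is unlikely. The no-template tube does not test for this, but a reaction without reverse transcriptase for each preparation would confirm it cheaply.

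RNA from the silencing construct could also be copied by random hexamers, but the primers lie outside that fragment and will not amplify it. The abundant rRNA could conceal loading differences if its reaction saturated, but stopping each product before plateau deals with that, with rRNA needing far fewer cycles or more dilute cDNA.

All three knockdown lanes should therefore show an EhROM1 band of the same size as wildtype but much fainter, at roughly a tenth of the intensity, and possibly near the gel's detection limit. The rRNA bands should be about equal across all six cultures, and the no-template lane should be blank. The normalised intensities will support a strong knockdown, with the exact fold change being approximate.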